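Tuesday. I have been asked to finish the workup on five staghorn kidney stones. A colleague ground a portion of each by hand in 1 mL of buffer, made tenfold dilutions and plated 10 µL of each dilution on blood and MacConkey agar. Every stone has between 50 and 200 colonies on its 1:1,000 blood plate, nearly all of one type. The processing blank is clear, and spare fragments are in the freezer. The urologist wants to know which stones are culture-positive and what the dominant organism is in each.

I will identify the dominant colony type from the existing plates and report all five stones as positive.

Before settling on that, I considered whether the hand grinding called for a repeat. It matters when a stone holds few survivors, as can happen after antibiotics. A 10 µL sample from 1 mL gives one colony per 100 colony-forming units (CFU) per mL, so leaving cells inside coarse fragments can turn a few colonies into an empty plate. In that situation I would prefer a brief bead-beating cycle.

Here, though, the lowest count is 50 colonies at 1:1,000. That is 50 × 100 × 1,000, or 5 million CFU/mL, which is 50,000 times the detection limit. Releasing more cells could raise the count, but it could not change a positive call, and I have no negative stones to question. The clear blank gives me no reason to suspect the processing either.

The grinding was adequate for this request. I will subculture for identification today, record the counts with the preparation method, and leave the spare fragments frozen.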